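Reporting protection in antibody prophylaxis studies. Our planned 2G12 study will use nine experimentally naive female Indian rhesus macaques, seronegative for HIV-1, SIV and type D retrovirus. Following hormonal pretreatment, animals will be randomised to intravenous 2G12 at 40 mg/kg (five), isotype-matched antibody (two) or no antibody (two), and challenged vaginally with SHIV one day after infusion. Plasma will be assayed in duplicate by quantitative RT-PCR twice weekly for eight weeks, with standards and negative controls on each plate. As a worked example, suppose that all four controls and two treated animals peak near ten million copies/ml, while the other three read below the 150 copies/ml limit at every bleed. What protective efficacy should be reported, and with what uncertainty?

Let's imagine that our claim of three protected animals proves wrong, although every plate passed, and work backwards. The plate controls cannot see an infection confined to tissue or held below 150 copies/ml by antibody. But it would have to stay hidden through about sixteen bleeds while antibody fell through several half-lives, when the other infected animals, including two treated ones, reached ten million copies. That is unlikely in even one animal, let alone three. Testing for seroconversion to Gag and cell-associated viral DNA would strengthen a claim of sterilising protection, but we don't need it to report absence of detectable viraemia.

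Further back, the controls cannot show that each treated animal would otherwise have become infected. Hormonal pretreatment makes vaginal infection more consistent, and randomisation spreads susceptibility fairly, but four infections out of four do not prove a 100% rate. If the true rate were 90%, three or more escapes among five would occur about 1% of the time, and at 70%, about 16% of the time. We have no sign of a faulty challenge, but this chance element belongs in our interval.

Now we count animals, pooling the two control groups as specified in advance. Infection occurred in 2/5 treated animals and 4/4 controls, so the relative risk is 0.40. The exact interval for three protected out of five is 15–95%, but that describes efficacy only if untreated infection is certain. The log relative risk method gives roughly 0.14–1.17, which is approximate with so few animals.

So we report an estimated efficacy of 60% against detectable infection through eight weeks, with an approximate 95% interval of −17% to 86%, alongside the raw counts. Fisher's exact test gives a two-sided p of 0.17. Protection is the likeliest reading, but these nine animals alone neither fix its size nor exclude no effect.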